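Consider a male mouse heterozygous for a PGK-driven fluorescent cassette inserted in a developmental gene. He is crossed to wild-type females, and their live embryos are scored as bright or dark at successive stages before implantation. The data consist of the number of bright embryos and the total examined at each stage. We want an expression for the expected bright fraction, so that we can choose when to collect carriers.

An embryo looks bright only if it both inherits the cassette and has made enough fluorophore. Hence p(s) = t × d(s), where t is transmission probability and d(s) is carrier detectability at stage s. Assuming constant PGK activity sets d to one, yet onset can follow the host's strong zygotic transcription. Therefore, start with d near zero before that stage and near one afterwards. With t = 0.5, p climbs towards one half from around eight cells at Pou5f1, but only in blastocysts at Sox2. Evidence is thin, so verify d for each locus by genotyping imaged embryos.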